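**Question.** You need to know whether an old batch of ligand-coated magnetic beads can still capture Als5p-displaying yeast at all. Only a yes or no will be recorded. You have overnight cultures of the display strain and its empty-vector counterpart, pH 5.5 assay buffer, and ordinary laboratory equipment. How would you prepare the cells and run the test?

**Model answer.** Background sticking might give a false yes, but the empty-vector strain will reveal that.

Moving live cells into buffer involves handling, which can provoke responses, much as dissociating tissue induces stress genes even on ice. This misleads when the induced state is reported as the native one. With Als5p, one spin and gentle resuspension can raise initial binding about 1.7-fold, so culture baselines require direct assay in buffered growth medium.

Here, however, the question concerns the beads. Activation may well occur, but beads that capture activated cells are still capable of capture, so the answer stands.

Pellet and wash both strains normally, and resuspend them in buffer at equal density. Add about one bead per ten cells, shake for ten minutes, collect magnetically and rinse once. Record yes if the display strain clearly exceeds the control.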